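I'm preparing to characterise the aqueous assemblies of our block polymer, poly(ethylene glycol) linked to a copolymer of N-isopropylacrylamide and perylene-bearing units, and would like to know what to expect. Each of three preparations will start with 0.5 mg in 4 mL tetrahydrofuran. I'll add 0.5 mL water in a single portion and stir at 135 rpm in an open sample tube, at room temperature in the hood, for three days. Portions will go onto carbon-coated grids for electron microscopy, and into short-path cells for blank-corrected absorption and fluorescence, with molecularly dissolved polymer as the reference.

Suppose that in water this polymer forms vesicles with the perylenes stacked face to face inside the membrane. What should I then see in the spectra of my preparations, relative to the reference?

Face-to-face stacking couples the perylene transition dipoles in the H-type manner. This shifts absorption strength towards higher energy and makes emission from the lowest excited state weak, often with relaxation into an excimer. The question is whether other differences from the reference could imitate or obscure those changes.

Concentration will not cancel automatically. The polymer starts at about 0.11 mg/mL and would reach 1 mg/mL if all the water remained, but water leaves with the tetrahydrofuran and continues evaporating afterwards. A loss of tens of percent is plausible, so the tubes should be weighed, kept from drying out and made up to a known volume. This matters for absolute intensities but has little effect on normalised absorption shape. Reabsorption can also weaken and redden fluorescence, although keeping absorbance below about 0.1 makes that effect small.

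The solvent differs too, since the reference needs a good solvent such as tetrahydrofuran. Solvent shifts are typically of the order of ten nanometres and largely preserve the vibronic pattern, so they could explain a small peak displacement but hardly a major redistribution between bands. Vesicles also scatter light, which a solvent blank cannot remove. This adds a smooth slope, recognisable beyond the absorption edge, and is unlikely to conceal the strong perylene bands.

The preparations should therefore show broader, less resolved absorption, with the lowest-energy 0–0 band weakened relative to the 0–1 band. The maximum may consequently move to the blue, often with a weak red tail and lower peak absorptivity. Fluorescence per absorbed photon should be substantially reduced, with the structured monomer emission giving way to a broad, red-shifted, excimer-like band, perhaps alongside some emission from unstacked units. Neighbouring perylenes may already associate within dissolved chains, which would lessen the contrast. These changes would support stacking, while evidence for vesicles must come from the microscopy.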